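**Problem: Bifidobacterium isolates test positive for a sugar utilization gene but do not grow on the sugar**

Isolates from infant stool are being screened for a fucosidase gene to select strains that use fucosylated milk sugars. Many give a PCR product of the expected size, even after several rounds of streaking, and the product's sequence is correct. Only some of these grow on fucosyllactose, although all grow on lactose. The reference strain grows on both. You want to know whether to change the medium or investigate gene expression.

**Possible cause:** The nongrowers may lack the gene. Endpoint PCR picks up template at a thousandth or even a millionth of a carrier's level. Streaking does not reliably remove it, and the amplicon's sequence cannot show that it came from the isolate's genome. Measure copies per genome before working on media or expression.

**What to do:**

1. Return to an early, purified culture of each positive and prepare DNA.
2. Set up replicate qPCRs for the fucosidase gene and a single-copy chromosomal gene such as tuf, loading equal amounts of DNA. Add a verified carrier, a noncarrier and an extraction blank.
3. Confirm specific products from the melting curves. Run a dilution series for each assay, fit Cq against log10 template amount, and take E = 10^(−1/slope).
4. For each gene, subtract the isolate's Cq from the carrier's to get ΔCq. Relative abundance is R = E_target^ΔCq_target / E_reference^ΔCq_reference. If you have no verified carrier, use quantified standards to find target copies per reference copy.
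5. Look for groups on a plot of log R. This is the deciding step. Carriers should have R near 1, unless plasmid copy number shifts it. Treat R around 0.001 or lower as trace signal. Between these levels, test separate colonies for a mixed culture or gene loss.
6. Follow the level for about five passages. It stays steady in a stable carrier, while a trace stays low and may vanish and return.
7. Sequence representative and unclear isolates, or all positives in place of qPCR if there are few. Look for the gene in recognizable surroundings at roughly chromosomal depth or more. Check raw reads for plasmid sequence that the assembly missed.

**Interpreting the outcome:** Pursue expression or sugar uptake only in confirmed carriers. The numerical guides have not been validated for this gene, so compare them with your genome results. A low R does not reveal whether the source is extracellular DNA, rare carrier cells or laboratory contamination.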